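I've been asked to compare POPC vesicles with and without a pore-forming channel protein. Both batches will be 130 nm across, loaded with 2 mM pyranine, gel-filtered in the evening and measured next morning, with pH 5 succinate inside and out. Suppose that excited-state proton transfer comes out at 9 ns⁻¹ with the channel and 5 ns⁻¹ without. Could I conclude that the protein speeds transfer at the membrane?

Most people would suspect a pH difference, but both batches have the same buffer on both sides.

I am less sure that the reporter sees the same amount of wall in each. Surfaces detain dissolved molecules through many small attractions, and anything that relieves this in just one sample creates a false contrast. An acidic peptide, for instance, is partly retained in a chromatograph, but less so with protamine present, possibly through ion pairing, so standards and samples disagree.

Here the retaining surface is probably the inner leaflet, and the channel could relieve its effect just by letting dye escape overnight. I would be calling a leak an acceleration.

So I couldn't draw that conclusion. About 5 ns⁻¹ is what trapped pyranine gives in these vesicles, while 9 is the bulk rate, which appears whenever outside dye dominates. I'll move the gel filtration to just before measurement, and run free dye and unfiltered vesicles in the same buffer. If slow leakage is responsible, freshly filtered channel vesicles should return toward 5 ns⁻¹, and if leakage is fast they should retain little dye. Even a surviving difference wouldn't locate the effect at the membrane, since trapped pyranine is a poor reporter of that region. For that claim I'll repeat the comparison with a lipid-tethered derivative.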